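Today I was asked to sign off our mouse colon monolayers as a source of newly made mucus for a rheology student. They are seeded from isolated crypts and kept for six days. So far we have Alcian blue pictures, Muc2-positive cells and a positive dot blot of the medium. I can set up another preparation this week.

Could the crypts have brought that mucus with them? Conjunctival cultures can stain and secrete after losing detectable mucin transcript and most full-size protein. Whether colon behaves likewise, I must check.

I will freeze some starting crypts from each mouse, then harvest on days 3 and 6. Against those crypts I will compare Muc2 mRNA, high-molecular-weight Muc2 and cellular stores. I will also follow release over fixed intervals, normalizing stores and release to cell protein. I sign only if all four hold up. Bright staining without transcript means no.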